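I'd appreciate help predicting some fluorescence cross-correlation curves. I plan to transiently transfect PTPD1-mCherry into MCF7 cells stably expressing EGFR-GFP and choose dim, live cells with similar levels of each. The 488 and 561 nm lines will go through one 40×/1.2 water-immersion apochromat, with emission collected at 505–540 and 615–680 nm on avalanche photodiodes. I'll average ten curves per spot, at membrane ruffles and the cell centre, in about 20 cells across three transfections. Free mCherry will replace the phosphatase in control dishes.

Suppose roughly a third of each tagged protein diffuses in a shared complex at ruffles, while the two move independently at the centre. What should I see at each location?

Your cross-correlation depends on both colours sampling the same molecules, so I would first consider focal overlap. Erasing the signal would take an offset comparable to the focal radius, roughly 200 to 250 nm laterally. With one water-immersion apochromat and a properly set collar and pinhole, the offset should be much smaller. Imperfect overlap, together with nonfluorescent mCherry, should lower the amplitude without hiding it.

Could you get correlation without binding? GFP leakage into 615–680 nm is roughly a percent or two, too little at similar expression levels to imitate one-third binding. Ruffle movement deserves more attention because it can shift both intensities together. However, it generally takes seconds, whereas receptor diffusion through the spot takes roughly tens to hundreds of milliseconds. Inspect the intensity traces and discard drifting or surging runs before averaging. Your free mCherry cells, measured at ruffles too, will help show what remains of either effect.

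At ruffles, you should see two decaying autocorrelation curves and a smaller but positive cross-correlation curve, decaying on the slow timescale of the membrane complex. Its amplitude would ideally be about a third of either autocorrelation amplitude, measured above baseline. In practice, I would roughly expect 0.1 to 0.25, and a GFP-mCherry tandem would give you the ceiling needed to estimate the bound fraction. At the centre, both autocorrelations should remain, with cytosolic PTPD1 probably decaying faster than EGFR, while the cross-correlation lies nearly flat, like the free mCherry control.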